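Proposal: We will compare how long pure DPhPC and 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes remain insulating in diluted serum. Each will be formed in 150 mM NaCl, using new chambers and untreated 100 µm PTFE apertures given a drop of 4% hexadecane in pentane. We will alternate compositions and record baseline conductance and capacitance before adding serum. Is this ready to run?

Review: One pretreatment is being applied to two kinds of membrane. Such uniformity can skew a comparison, because a material prepared outside its working range underperforms for reasons unrelated to the test.

For that to happen, however, something in the preparation must disagree with one candidate. With these membranes the reported offender is silicone oil. Mixed with hexadecane, it leaves the hybrid leaky while pure DPhPC still seals, so the hybrid would look worse before meeting any serum.

This proposal contains no silicone oil, and the new equipment carries none from earlier work. Hexadecane alone suits both compositions.

I recommend running it as written. Allow about two minutes for the pentane to evaporate, form the membranes, and let them settle for five to ten minutes. Take the planned baselines, add serum and start timing.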